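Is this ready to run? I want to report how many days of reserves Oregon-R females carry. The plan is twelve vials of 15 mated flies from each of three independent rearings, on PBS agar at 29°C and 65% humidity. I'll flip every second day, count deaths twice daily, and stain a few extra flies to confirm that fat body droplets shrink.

People will ask about replication, but three rearings of that size are ample. My hesitation is over equating how long something survives with how long its supplies could last. That holds only if nothing else about the test conditions brings death forward. A harm shared by every vial still gives beautifully tight replicates.

Here the shared condition is phosphate-buffered saline (PBS). Flies on it can die earlier than their reserves dictate, so your figure could be days too low. Shrinking droplets show only that fat is being used. On limited evidence, females survive longer on the holidic diet's mineral base, with an upper range near ten days at 29°C. Whether that is down to minerals, pH or less salt is unknown.

So change the main medium first. Use 2% agar with the published holidic salts, trace metals and buffer, added at about 60°C, and no other nutrients. Keep PBS as a comparison, alongside water agar and the base without acetic acid at matched pH, to check the acid's small calorie contribution. Assay triglyceride and glycogen in flies close to death, and report survival for that particular medium, strain, sex and temperature.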